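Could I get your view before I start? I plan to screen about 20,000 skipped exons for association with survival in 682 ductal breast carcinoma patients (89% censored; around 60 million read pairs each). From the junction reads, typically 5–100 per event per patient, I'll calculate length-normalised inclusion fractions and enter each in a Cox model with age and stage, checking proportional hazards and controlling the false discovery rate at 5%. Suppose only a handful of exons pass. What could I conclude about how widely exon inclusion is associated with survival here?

What catches my eye is the 5–100 junction reads, because the Cox model will treat each inclusion fraction as exact. At 50% inclusion, binomial sampling gives a standard deviation of roughly 0.22 with 5 reads, 0.11 with 20 and 0.05 with 100. Is that small beside the real variation between patients? If the true standard deviation is, say, 0.10, then at 20 reads over half the observed variance is noise, and the log hazard ratio shrinks by about half. Length normalisation doesn't repair that.

A large study might absorb the loss, but 89% censoring leaves you only about 75 deaths. With a handful of discoveries among 20,000 tests, you need p-values near 0.00001. Even with perfect measurement, an exon would need a hazard ratio of roughly 1.7 per standard deviation for an even chance of passing. In my 20-read example, that rises to about 2.1. Hundreds of exons with true ratios around 1.3 could therefore go almost entirely undetected.

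So a handful of hits would not mean that associations are rare. They would be candidates with strong, well-measured effects, probably overestimated through selection. I'd filter on coverage and between-patient variability without looking at outcomes, and model the counts with a beta-binomial measurement model. Then simulate effects at your actual depths and number of deaths to see what you could detect. Establishing how widespread modest associations are will probably take a cohort with many more events.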